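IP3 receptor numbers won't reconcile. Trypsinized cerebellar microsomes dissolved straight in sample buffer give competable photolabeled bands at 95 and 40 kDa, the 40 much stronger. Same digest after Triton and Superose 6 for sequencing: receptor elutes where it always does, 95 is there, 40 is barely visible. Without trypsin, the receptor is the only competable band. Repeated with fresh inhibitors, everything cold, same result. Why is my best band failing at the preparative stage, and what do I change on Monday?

Your 40 kDa fragment is most likely separating from the rest of the cleaved receptor and ending up in fractions you aren't keeping. Sample buffer shows everything in the digest, whereas the column peak contains only what stays associated in Triton. The remaining tetramer is so large that its elution need not shift noticeably. The undigested control supports the 40 being a receptor fragment, and the repeat with fresh inhibitors argues against degradation.

It probably comes off in Triton and elutes later. If you pellet or wash the microsomes after trypsin, it could instead be leaving in that supernatant, which is quite plausible because the IP3 binding region is cytoplasmic. Less likely, it stays in the Triton-insoluble pellet.

On Monday, run a small digest with and without competitor during labeling, and keep everything. Spin at 100,000 g for 30 minutes, save the supernatant, extract the pellet with Triton and spin again. Compare equal proportions of whole digest, first supernatant, extract and final pellet on a gel, along with column fractions through to the total volume. On a 24 mL Superose 6, look around 16 to 18 mL, or somewhat earlier if it carries detergent or a partner fragment. Follow the label, since Triton swamps absorbance at 280 nm, and precipitate dilute fractions before loading. If you still have the last run's late fractions, check those first.

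Then purify it from wherever it turns up. The first supernatant would be a gift, as it is already free of membranes and detergent. Late fractions can be pooled and concentrated, and a pellet can go straight into SDS. For Edman sequencing, blot to PVDF, or cut out the gel band for mass spectrometry.

If it is too dilute or dirty, purify the intact labeled receptor on Superose first, retitrate trypsin on that pool and load the entire digest. Trypsin can produce more than one receptor fragment near 40 kDa, so be prepared for a mixed sequence.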